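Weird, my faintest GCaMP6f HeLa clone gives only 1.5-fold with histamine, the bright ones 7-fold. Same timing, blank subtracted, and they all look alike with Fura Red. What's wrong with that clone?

Probably nothing, since Fura Red says its calcium response is normal. In a faint clone, much of the resting signal is cellular autofluorescence, which a cell-free blank doesn't remove. That inflates F0 and compresses the fold change. For example, 1 unit of GCaMP rising to 7 on top of 11 units of autofluorescence reads as 1.5-fold.

Image parental HeLa at identical settings, with Fura Red if it was co-loaded, and subtract their mean green signal from both baseline and peak. If they are nearly as bright as your resting clone, that's the explanation. If they're much darker and ionomycin also gives a small rise, suspect a defective sensor copy.

Either way, I'd use a moderately bright clone, because the corrected F0 in this one will be small and noisy.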